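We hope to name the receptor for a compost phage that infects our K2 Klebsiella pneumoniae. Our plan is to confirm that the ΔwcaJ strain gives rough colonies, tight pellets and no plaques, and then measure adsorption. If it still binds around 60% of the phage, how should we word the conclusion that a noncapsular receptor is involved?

Colony texture and pellet shape are your evidence for capsule loss, and neither shows what polysaccharide remains. Rough, plaque-resistant K7 ΔwcaJ retains large polymer and adsorbs most GH-K3 phage within an hour, while an equally rough mutant scarcely binds. That polymer's role is unproven, and other labs' results are mixed, so test your pair. Add a different capsule mutant, measure both at 10 and 60 minutes against cell-free controls, and run any binder's polysaccharide beside wild-type extract with alcian blue staining. Write "noncapsular" only if cells chemically shown to lack capsule still bind.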